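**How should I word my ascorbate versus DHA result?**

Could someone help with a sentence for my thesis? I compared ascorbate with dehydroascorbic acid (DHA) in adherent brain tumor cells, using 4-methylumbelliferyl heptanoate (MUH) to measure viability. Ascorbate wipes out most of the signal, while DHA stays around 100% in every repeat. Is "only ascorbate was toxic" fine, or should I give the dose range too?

**Best answer**

People usually read unchanged fluorescence as unchanged cell number, but that assumes esterase activity per cell stays the same. With DHA, glioblastoma wells can read near 100% while holding as little as half the control's protein. Repeating MUH would just repeat the error.

For now, give the dose range and write, "MUH detected no change with DHA, although it may miss this compound's effect."

Then run plates for 24 and 48 hours. Right after reading MUH, wash those wells with cold PBS, fix in cold 10% trichloroacetic acid for 30 minutes, rinse with water and dry. Stain with 0.4% sulforhodamine B in 1% acetic acid, rinse with 1% acetic acid, dry, and dissolve in 10 mM Tris base. Read 520 nm minus 620 nm, and report both assays as blank-corrected percentages of untreated wells. Count parallel wells too.

If protein and counts drop, your sentence becomes "DHA was active but weaker than ascorbate." The evidence covers few cell lines, so yours may show no gap, and this check will tell you.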